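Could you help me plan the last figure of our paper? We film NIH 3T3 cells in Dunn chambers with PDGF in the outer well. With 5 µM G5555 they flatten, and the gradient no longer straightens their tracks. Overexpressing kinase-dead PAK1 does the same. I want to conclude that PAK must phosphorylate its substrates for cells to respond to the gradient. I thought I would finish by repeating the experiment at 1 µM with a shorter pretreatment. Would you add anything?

The most useful addition is to test whether the defect survives PI3K inhibition. In fibroblasts, inactive PAK still binds Rac and its partners, and it appears to build up as a scaffold that drives excess PI3K signalling. The resulting actin waves may drown out your gradient. Drug and mutant could therefore agree through the same on-target gain of function. A lower dose or shorter pretreatment won't exclude this, since remodelling starts quickly and also occurs at 1 µM.

1. Check your own cells, because the mechanism is still a model and labs get mixed results. At your usual dose and timing, compare G5555 with vehicle for phospho-AKT over total AKT, spread area and cortactin rings in at least 100 cells per replicate. Continue even if phospho-AKT falls, as it does in some cancer lines, since local PIP3 patches remain possible.
2. Set up vehicle, G5555, 10 µM LY294002 and both drugs. Add them an hour before filming, and run each with and without the gradient.
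3. Divide net displacement by path length over equal durations to get persistence. For each treatment, subtract the no-gradient value from the gradient value.
4. Make sure this response survives LY294002 alone, or the test is uninformative. Then compare the loss caused by G5555 with and without LY294002.
5. Repeat the first step's readouts to verify that co-treatment suppresses any excess signalling. Confirm that PAK remains inhibited, and adjust doses if necessary.

If the response returns, it can run without PAK catalysis when PI3K is inhibited. Partial recovery suggests that PI3K explains some of the defect. If co-treated cells still do worse than those given only LY294002, despite verified suppression, your claim gains support, though not proof. Report speed and alignment separately, and mention that LY294002 is imperfectly selective.

If you can, also deplete PAK1 and PAK2, with and without G5555. An effect of inactive PAK should be absent after depletion alone, and depletion should blunt the drug's effect.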